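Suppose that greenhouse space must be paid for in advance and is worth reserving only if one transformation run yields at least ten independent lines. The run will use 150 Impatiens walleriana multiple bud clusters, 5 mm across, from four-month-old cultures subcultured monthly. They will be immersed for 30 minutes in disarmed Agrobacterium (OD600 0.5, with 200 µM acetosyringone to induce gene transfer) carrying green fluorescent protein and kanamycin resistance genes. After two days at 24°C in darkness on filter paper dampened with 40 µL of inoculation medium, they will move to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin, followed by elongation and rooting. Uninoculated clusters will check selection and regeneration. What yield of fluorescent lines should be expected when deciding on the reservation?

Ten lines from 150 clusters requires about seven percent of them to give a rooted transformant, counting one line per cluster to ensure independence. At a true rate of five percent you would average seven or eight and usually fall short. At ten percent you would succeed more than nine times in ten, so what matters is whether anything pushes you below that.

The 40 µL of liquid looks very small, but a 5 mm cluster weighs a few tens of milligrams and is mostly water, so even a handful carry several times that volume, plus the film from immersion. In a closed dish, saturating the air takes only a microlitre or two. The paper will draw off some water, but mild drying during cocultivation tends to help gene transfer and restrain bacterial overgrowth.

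If overgrowth is restrained, the usual reason for stopping after two days is weaker, so would your clusters benefit from longer? General principles cannot settle that, since many tissues do best at about three days and some deteriorate soon afterwards. It took experiments on Impatiens bud clusters to find that they are unusually slow. Two days typically leaves them without fluorescence, three to five gives only occasional shoots, and six or seven brings roughly a third into expression. Barely damp paper keeps the bacteria manageable for that long. The support for this is limited, and a glowing cluster is not yet a rooted line, so I would not treat that third as your yield.

You should expect close to zero lines with the present schedule, and I think ten is very unlikely. Hold the payment and move to six days of cocultivation, first trying four plates of ten clusters beside a two-day set. Book the space if the longer treatment gives healthy fluorescent shoots comfortably above your seven percent requirement.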